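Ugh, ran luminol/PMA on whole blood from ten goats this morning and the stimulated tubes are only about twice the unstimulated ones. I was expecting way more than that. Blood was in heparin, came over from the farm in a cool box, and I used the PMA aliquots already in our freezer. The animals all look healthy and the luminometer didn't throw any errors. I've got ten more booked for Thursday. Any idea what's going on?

My first suspect is the PMA, since old aliquots can lose activity, especially if stored in buffer or repeatedly thawed. Goats also tend to give much less light than humans, so some of the gap may be normal. These are the causes I'd check, in order:

- The PMA may be weak. Make a fresh stock at 1 mg/ml in dry DMSO, freeze single-use aliquots in the dark, and dilute just before use. Try 0.1, 1 and 5 µM final.
- The blood may have been too cold or too old. Carry it at room temperature, away from ice packs, run it within two to three hours, and warm the diluted blood for ten minutes at 37°C.
- The assay may not suit goat blood yet. Red cells absorb the light, so compare final dilutions of 1:20, 1:50 and 1:100 in HBSS with calcium and magnesium and no phenol red, using 100 µM luminol. Read for 60 minutes at 37°C in case you're missing a late peak.

Look at today's raw counts first. If the unstimulated tubes are far above a cell-free blank, the cells may already have been activated by handling, which shrinks the ratio. If both are near the blank, you're short of signal.

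Before Thursday, bleed one or two goats, carry half of each sample cold and half at room temperature, and test both with old and fresh PMA. Include blood from a species that works in your lab, if you can. If only fresh PMA works, bin the old aliquots, and if only the unchilled blood works, change the transport. If even the control blood fails with fresh PMA, remake the luminol and buffer.

If only the goats stay low, try serum-opsonised zymosan at about 1 mg/ml, or lyse the red cells and use washed leukocytes. Get neutrophil counts too, and move Thursday's booking if the pilot still looks flat.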